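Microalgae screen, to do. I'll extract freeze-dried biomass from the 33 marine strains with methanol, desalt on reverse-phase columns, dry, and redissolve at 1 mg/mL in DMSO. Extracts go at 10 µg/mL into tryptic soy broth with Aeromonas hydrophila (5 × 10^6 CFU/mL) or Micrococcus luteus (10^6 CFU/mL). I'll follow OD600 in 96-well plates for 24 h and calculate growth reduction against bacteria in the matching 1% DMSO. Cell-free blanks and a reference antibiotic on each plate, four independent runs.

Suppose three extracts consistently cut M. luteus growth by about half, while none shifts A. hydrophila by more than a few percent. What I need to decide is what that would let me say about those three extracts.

Let's walk through what reaches the well besides algal compounds. The hundredfold dilution brings 1% DMSO, which can nudge bacterial growth, but our comparator contains the same amount. To produce a halving, it would have to interact strongly with just three extracts, which is unlikely at this generally tolerated level. Methanol leaves during drying, and the column removes sea salt. Even if our entire dose were salt, 10 µg/mL would be negligible beside the broth's 5 mg/mL. Anything shed by columns or plastic should also appear in the other thirty extracts, which serve as useful process controls.

Next we ask whether the extracts could fool the optical reading. Algal pigments absorb some light at 600 nm, but the contribution at this dose is small, and cell-free extract blanks remove it. M. luteus can clump and settle, so we should glance at the wells, but aggregation sufficient to halve the signal in four runs would probably show as visible clumps or erratic curves.

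Finally, drying and extraction can release fatty acids from lipids and convert chlorophyll into derivatives, some of which inhibit Gram-positive bacteria. That would still be real activity of the extract, although we couldn't assume that the living alga contains the same active compounds.

So we can say that these three extracts reproducibly inhibit M. luteus growth by about half at 10 µg/mL, with no appreciable effect on A. hydrophila under the conditions tested. They are reasonable hits for dose-response testing and fractionation. The pattern fits protection by the Gram-negative outer membrane, but with one species of each type, different growth rates and a fivefold difference in inoculum, we cannot yet claim general Gram-positive selectivity. We also haven't shown killing or established a minimum inhibitory concentration, which would need viable counts and a dilution series, respectively.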